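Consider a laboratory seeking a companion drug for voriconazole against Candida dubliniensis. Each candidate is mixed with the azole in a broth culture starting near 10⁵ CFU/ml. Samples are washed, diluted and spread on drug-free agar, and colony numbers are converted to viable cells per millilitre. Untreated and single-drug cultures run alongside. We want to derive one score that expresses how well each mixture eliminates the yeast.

Score each mixture by K = log₁₀ N(0) − log₁₀ N(72 h), where N is the viable count.

To see why, suppose the count falls by k logs per hour until time T, after which survivors increase by g logs per hour. Then log₁₀ N(72 h) = log₁₀ N(0) − kT + g(72 − T), so K = kT − g(72 − T).

An early slope estimates only k. Mixtures with identical slopes can therefore finish logs apart, depending on when killing stops and how quickly survivors grow. The last term is the rebound, measured as the final log count minus the lowest. Sample at 0, 24, 48 and 72 h to estimate it, and compare it with replicate variation.

One colony from 100 µl represents 10 CFU/ml, so measurable K tops out near four. Three is conventionally fungicidal, and mixtures below detection tie.

Such regrowth can occur in C. albicans given fluconazole and cyclosporin A, but the evidence is sparse and timing may differ here. Inspect your curves, and extend them if the order is still changing.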